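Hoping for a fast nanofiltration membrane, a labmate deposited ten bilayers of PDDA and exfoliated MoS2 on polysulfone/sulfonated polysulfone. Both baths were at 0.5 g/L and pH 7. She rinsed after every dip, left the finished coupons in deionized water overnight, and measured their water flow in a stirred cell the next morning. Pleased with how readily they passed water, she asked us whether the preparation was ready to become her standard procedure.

The natural first move is to accept the high flow and keep everything wet, since drying can restack MoS2 and close support pores. Yet a never-dried coating may partly detach during soaking, and a membrane with missing film passes water very well.

Our main recommendation is to put newly rinsed coupons in a 60 °C oven for 10 minutes ahead of any storage. They should come out before the support dehydrates. This short treatment seems to improve contact with the support, although the evidence is visual and limited to one drying condition.

With free PDDA, she may lose somewhat under half her permeability. Switching to PDDA-functionalized reduced graphene oxide, matched in size to the MoS2, should roughly halve that penalty because it appears to separate the sheets better.

Before settling the procedure, she should soak oven-treated and untreated coupons and inspect them for loose brown film. She should compare volume/(area × time × pressure) for both, with matching bare supports to show how much loss comes from the support itself. Unchanged steady-state polyethylene glycol rejection after storage would then give her grounds to adopt it.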